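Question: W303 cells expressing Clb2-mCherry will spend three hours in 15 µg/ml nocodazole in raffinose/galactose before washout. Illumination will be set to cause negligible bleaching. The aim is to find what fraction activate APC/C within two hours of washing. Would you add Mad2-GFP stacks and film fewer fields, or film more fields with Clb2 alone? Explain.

Model answer: Photobleaching could imitate degradation, but the chosen illumination excludes it.

The reporter marks an event that can be reached by two routes, which misleads whenever the event is credited to just one. After this arrest, more than half of fully degrading cells start with Mad2 still localized, probably because inhibition becomes unreliable as kinetochores reattach. Clb2 alone would therefore overcount checkpoint satisfaction.

The quantity requested, however, is APC/C activation. A slipping cell has activated APC/C just as a satisfied one has, so both belong in the numerator, and distinguishing them cannot change the fraction.

I would film more fields with Clb2 alone, locate the sustained decline in each smoothed trace, and divide the number of onsets within two hours by all cells followed.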